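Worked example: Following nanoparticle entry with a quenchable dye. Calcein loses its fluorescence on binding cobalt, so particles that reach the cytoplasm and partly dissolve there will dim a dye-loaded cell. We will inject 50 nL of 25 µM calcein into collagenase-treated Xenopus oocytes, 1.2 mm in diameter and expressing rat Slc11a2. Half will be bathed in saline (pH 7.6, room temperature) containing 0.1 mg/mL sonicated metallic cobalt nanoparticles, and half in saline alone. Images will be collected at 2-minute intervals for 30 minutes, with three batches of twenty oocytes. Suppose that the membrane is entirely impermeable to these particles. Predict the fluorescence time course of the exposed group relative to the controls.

Let's imagine that we finish with steady controls and dimming exposed oocytes, and conclude that particles got in, although none did. What could the saline control have missed? Calcein responds to cobalt ions wherever they dissolved, and only the exposed bath contains a source of them.

So we ask how much dissolves outside. Our 0.1 mg/mL is about 1.7 mM cobalt, and the metal corrodes in aerated saline, helped by sonication. Just 1% dissolution gives 17 µM Co2+, and that much or more is plausible. We have also supplied a route in, because Slc11a2 is DMT1, which transports Co2+ with an affinity in the low micromolar range.

Could pH 7.6 save us? DMT1 works best in acid, but it retains some activity near neutrality, and we need very little. We injected 50 nL of 25 µM calcein, or 1.25 pmol. An influx of roughly 0.02 pmol per minute, equivalent to less than 0.1 nA of cobalt current, would deliver half that amount in 30 minutes. Overexpressed DMT1 can carry tens of nanoamperes at acidic pH, so even a small residual activity should give visible quenching, allowing for some binding by the cytoplasm.

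We therefore predict that the exposed oocytes will dim progressively relative to the controls, probably starting within the first several frames, even though no particle enters. The exact depth depends on dissolution and expression. To test particle entry, we should use oocytes without Slc11a2 and compare the suspension with its particle-free ultrafiltrate, which should reproduce the quenching in expressing cells.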